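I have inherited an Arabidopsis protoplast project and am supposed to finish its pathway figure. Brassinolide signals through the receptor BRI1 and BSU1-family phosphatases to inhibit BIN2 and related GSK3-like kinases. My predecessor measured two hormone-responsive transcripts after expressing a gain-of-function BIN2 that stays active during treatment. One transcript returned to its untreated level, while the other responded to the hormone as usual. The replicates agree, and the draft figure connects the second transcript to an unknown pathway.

Above all, I need to knock down BIN2 and each of its relatives separately and measure both transcripts side by side. The hormone inhibits several kinases, and the construct replaced only one. The second transcript could easily belong to a relative that stayed off. Recovery of the first shows that the construct does BIN2's work, and more replicates or a blot of a shared substrate would tell me nothing further about the relatives.

To choose the targets, I'll establish which family members these protoplasts express and which brassinolide inhibits. I'll also confirm exactly what the construct encodes. If BIN2 were the only one expressed or inhibited, this concern would disappear.

While the silencing constructs are being made, I'll inhibit the family without hormone, using bikinin and a chemically unrelated GSK3 inhibitor. I must verify that they cover the relevant members. If both reproduce the second transcript's response, a relative becomes my main suspect.

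Next I'll reduce BRI1 and the BSU1-family phosphatases in turn, with hormone present. A weaker response would put the transcript downstream of them, although they could have targets beyond these kinases.

For the individual kinase knockdowns, I'll check that each spares the other members. If the work is divided, the first transcript should follow BIN2 and the second should follow another kinase. Redundancy is common in this family, so I'll combine knockdowns if single ones do nothing. I can't assume that assignments from other tissues hold here.

Finally, I'll express an active form of any implicated kinase during treatment. Knockdown can show that it regulates the transcript, but rescue tests whether its inhibition explains the hormone response. Until then, even consistent results earn only "most likely."

I'll favor the unknown pathway if verified family-wide inhibition leaves the transcript unchanged, or if restoring all relevant members fails. For now, the figure gets a question mark at the kinase family, and the legend will say that active BIN2 was insufficient.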